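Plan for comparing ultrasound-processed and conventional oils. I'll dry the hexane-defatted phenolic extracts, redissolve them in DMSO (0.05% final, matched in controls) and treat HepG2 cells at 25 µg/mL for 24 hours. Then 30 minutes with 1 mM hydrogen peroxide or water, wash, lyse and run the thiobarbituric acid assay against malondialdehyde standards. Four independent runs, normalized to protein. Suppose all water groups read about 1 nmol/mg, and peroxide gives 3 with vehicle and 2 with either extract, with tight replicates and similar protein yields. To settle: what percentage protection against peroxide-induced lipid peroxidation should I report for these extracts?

Let's start with what peroxide adds. With vehicle we go from 1 to 3 nmol/mg, a rise of 2, and with either extract we go from 1 to 2, a rise of 1. DMSO is matched, so what else could separate those groups?

We might worry that the extracts kill cells, leaving less material to oxidize. To halve the rise that way, we would need substantial cell loss or a very different surviving population. But dead cells largely wash away, protein yields are similar, and we normalize to protein anyway. The extracts also leave the baseline unchanged, so toxicity is an unlikely explanation.

Next, would assay background really cancel? Thiobarbituric acid reacts with more than malondialdehyde, and leftover extract could add or suppress colour. We wash before lysis, though, and each extract has its own water control. Those all read 1, which argues against any appreciable interference. A shared background drops out when we subtract, and a shared calibration error drops out when we divide.

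So we report about 50% protection for each extract, calculated as 100 × [1 − (2 − 1)/(3 − 1)], and describe it as inhibition of the peroxide-induced rise in thiobarbituric acid reactive substances at 25 µg/mL. Dividing by the full 3 would give 33%, but that includes baseline signal that peroxide never caused. We see no advantage for either processing method at this dose.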